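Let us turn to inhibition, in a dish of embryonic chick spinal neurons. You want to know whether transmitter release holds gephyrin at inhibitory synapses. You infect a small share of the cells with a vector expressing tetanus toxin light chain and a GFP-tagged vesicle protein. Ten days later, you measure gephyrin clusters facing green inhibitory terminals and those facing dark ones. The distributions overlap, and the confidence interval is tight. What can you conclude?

You can conclude very little so far. Seeing GFP takes many molecules, whereas a few enzyme molecules can cut VAMP2 over and over. A dark terminal may therefore be silent, wherever you set your threshold. Suppose a third of them are. You then lose a third of the true difference, and extra measurements only make the wrong answer more precise.

So prepare sister dishes, and infect them just as sparsely, on the same day, with the reporter alone. Now compare green inhibitory terminals with green inhibitory terminals, always on cells that lack GFP themselves. Treat the dish as your replicate and the dissection as a block. Check overall activity too, because a change between dishes need not be specific to individual synapses.

Does hidden silencing occur in chick cord? The evidence is qualitative and from a single culture system, so find out. Stain for an independent terminal marker and uncleaved VAMP2, and ask whether dark terminals lack VAMP2 more often than terminals in toxin-free dishes.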